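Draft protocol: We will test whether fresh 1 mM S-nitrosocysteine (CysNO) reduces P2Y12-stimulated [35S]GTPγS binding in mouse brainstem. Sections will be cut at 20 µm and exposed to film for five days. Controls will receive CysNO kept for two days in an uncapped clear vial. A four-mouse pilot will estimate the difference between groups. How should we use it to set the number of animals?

Comments: The sample size will rest on a difference from something whose inactivity is only presumed. If that something shares the treatment's effect, subtraction removes real signal. In assays of bacteria capturing virus-like particles, for instance, blank particles lacking the targeted protein can be unexpectedly sticky, probably through sugar binding, so capture is underestimated.

Here the doubtful blank is the uncapped vial. In rat brain sections, such stock almost eliminates receptor responses, probably through breakdown products, whereas fresh CysNO inhibits P2Y12 and enhances muscarinic signalling. Mouse tissue needs checking, but similar behaviour would shrink or invert your difference and make the power calculation misleading.

Old donor has to earn its place as a control, so revise the pilot:

1. Include untreated, pH-matched vehicle, fresh and aged groups, each with basal measurements.
2. Add an adenosine A1 agonist. Reject the aged control if it suppresses both responses.
3. Check specificity with fresh S-nitrosoglutathione, and with 1 mM dithiothreitol during labelling, which should reverse the fresh-donor effect.
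4. Calculate animal numbers from the fresh-versus-untreated difference and its variation between mice.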